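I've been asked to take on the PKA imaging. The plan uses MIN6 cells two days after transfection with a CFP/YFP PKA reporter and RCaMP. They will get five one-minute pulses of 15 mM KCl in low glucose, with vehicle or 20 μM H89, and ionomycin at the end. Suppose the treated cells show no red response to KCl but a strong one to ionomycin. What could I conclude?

I'd be interpreting a negative result with a positive control far larger than the thing I'm looking for. A control like that proves that the detector works, but leaves its smallest visible signal unknown. If a treatment weakens a response enough, "reduced" and "abolished" give the same trace.

Ionomycin floods the cell, whereas a spike under H89 might be modest. For illustration, with a Kd near 1 μM and a Hill coefficient of 2, a rise from 50 to 150 nM covers only about 2% of RCaMP's range. I could lose that in noise and write that spiking requires PKA.

So I could conclude only that RCaMP detected nothing. Spikes can survive H89 in KCl-pulsed MIN6 cells while RCaMP stays flat, probably because of its low affinity, though direct interference by the drug isn't excluded. I'll set up sister dishes with RCaMP and the high-affinity YC-Nano50, omitting the PKA reporter because their colours clash. They'll get the same pulses with and without H89, and both indicators must follow every vehicle pulse. If YC-Nano50 shows reversible, pulse-locked rises under H89, beyond those from buffer changes, I'll report persisting spikes in parallel cells. If it's flat too, I'll check that it isn't saturated at rest before writing "no detectable spikes".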